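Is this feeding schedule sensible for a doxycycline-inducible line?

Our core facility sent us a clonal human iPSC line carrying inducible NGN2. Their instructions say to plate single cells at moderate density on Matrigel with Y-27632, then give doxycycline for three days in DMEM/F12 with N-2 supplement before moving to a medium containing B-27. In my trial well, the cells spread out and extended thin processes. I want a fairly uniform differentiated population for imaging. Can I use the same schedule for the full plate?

Best answer: Yes, follow the facility's schedule. There is a similar three-day procedure in which those supplements would be a concern, so it is worth checking which factor your line expresses.

When doxycycline-inducible ETV2 is the only driver turning pluripotent cells into endothelial progenitors, insulin reduces the fraction that becomes CD31+CD144+. N-2, standard B-27 and Advanced DMEM/F12 all contain it. For that job, you would seed to near confluence, induce in plain DMEM/F12, and accept harvesting fewer cells than you plated.

Your line carries NGN2, so you are making neurons. The advice about ETV2 is not a general rule for doxycycline systems. N-2 and B-27 are normal parts of neuronal induction and culture, and removing them could cost you healthy cells. A packed monolayer would also make individual processes hard to image.

Plate at the recommended density, give doxycycline with N-2, and change to the B-27 medium on schedule. The processes in your trial well are encouraging. Confirm identity with a neuronal marker such as beta-III tubulin, and count positive cells across several fields.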